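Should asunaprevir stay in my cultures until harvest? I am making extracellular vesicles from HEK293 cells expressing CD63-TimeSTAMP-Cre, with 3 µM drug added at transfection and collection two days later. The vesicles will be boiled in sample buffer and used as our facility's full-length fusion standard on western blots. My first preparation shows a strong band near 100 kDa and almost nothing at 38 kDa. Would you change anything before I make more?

Yes, keep the drug in, and repeat the preparation as it stands. Asunaprevir causes trouble when you need soluble cargo inside vesicles, because the fusion stays largely intact even after washing and warming. You are making a full-length standard, so nothing needs to be released, and your blot shows the product you want.

Maintain 3 µM until the 48-hour harvest, purify, count particles and denature in sample buffer. Freeze single-use aliquots, and run each new lot beside the previous one at equal particle numbers to confirm a comparable 100 kDa band.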